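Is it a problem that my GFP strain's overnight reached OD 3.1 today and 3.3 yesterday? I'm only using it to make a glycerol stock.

No, that's fine. The difference between 3.1 and 3.3 is about 6%, well within normal variation from dilution, aeration and harvest time, and both are typical of a healthy overnight in LB. The exact density hardly matters for a glycerol stock.

1. Mix 500 µL of culture with 500 µL of sterile 50% glycerol in a labelled cryovial, giving 25% final.
2. Invert until the glycerol is fully mixed in, then freeze at −80 °C.
3. To recover the strain, scrape the frozen surface without thawing the vial and streak onto a plate with the appropriate antibiotic.

Make a second vial as a backup while you're there. If the GFP is constitutive, a glance at some pelleted leftover culture under blue light will confirm that you're saving fluorescent cells.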